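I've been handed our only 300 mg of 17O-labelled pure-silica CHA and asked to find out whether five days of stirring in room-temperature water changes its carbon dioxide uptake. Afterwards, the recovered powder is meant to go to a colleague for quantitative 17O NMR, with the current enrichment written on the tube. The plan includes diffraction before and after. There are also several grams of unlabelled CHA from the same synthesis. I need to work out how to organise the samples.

The handover is the weak point. CHA swaps framework oxygen with liquid water at room temperature, hydrophobic or not, and five days in ordinary water will take label out. Matching diffraction patterns would tell me only that it stayed crystalline. Even 29Si NMR, which should show the silanols that stirring creates, wouldn't measure the isotope. Shaking instead would reduce exchange without stopping it.

Carbon dioxide uptake doesn't need 17O, so I'll first try doing the whole soak on the unlabelled powder and leaving the labelled tube dry. I can't take retention in storage for granted, so I'll check its enrichment at handover by short-flip-angle 17O magic-angle-spinning NMR against a known standard.

If my colleague specifically needs soaked material, I'll split a small labelled portion, stir half for the five days and keep half dry. After drying both identically, I'll compare 17O intensity per unit mass and count any drop beyond scatter as lost label. Anything that has been wet gets a fresh measurement before I write a number on it.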